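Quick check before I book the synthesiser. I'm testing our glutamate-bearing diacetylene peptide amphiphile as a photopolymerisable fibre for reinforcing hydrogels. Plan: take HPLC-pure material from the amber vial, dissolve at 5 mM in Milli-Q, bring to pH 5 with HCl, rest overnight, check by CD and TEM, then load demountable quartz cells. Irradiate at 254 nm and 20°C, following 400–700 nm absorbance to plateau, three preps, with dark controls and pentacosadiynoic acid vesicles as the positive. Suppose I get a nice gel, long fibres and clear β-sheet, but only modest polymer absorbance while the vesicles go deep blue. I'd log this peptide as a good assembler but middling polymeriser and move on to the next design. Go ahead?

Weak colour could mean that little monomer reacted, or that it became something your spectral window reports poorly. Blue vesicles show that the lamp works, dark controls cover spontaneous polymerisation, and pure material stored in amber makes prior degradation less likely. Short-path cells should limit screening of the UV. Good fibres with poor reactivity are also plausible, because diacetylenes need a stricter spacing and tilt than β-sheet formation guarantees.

Is that geometry fixed by the sequence, or by how you assembled it? Acidifying to pH 5 removes some glutamate charge, which favours gelation but also changes spacing and twist within the fibres. The strongest assembly need not be the most reactive, and it could hold the diacetylenes out of register while CD and TEM look excellent. With more charge, the peptide may still form fibres, remain liquid and polymerise better. Three preparations at one pH cannot reveal that, so you risk discarding a good design.

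Hold the label and the next synthesis. Prepare the existing peptide at 5 mM at pH 5, 7 and 9, and irradiate all three in identical cells, including any that stay runny. Choose the condition by absorbance integrated from 400 to 700 nm, and call the peptide middling only if its best condition is still modest.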